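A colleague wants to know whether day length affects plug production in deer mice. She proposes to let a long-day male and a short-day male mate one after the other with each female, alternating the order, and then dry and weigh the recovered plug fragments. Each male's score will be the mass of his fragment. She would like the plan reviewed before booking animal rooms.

Most people would give the innermost fragment to the earlier male and the outermost to the later one. That rule fails in bank voles, where a split mixed plug carries both males' protein at the cervix and only the later male's at the rear. The deposits are thought to unite and then crack along a different line. Even unbroken plugs can be mixed. Deer mice could be different, but she would need to show that before relying on position.

Doing so means feeding one rival a diet with half its lysine carbon-13 labelled for at least 40 days, and the other an unlabelled equivalent. After confirming full labelling in single matings, she would examine tryptic digests from both ends of every plug or fragment by mass spectrometry, then count the mixed plugs and drop them from individual scores.

Her question allows a simpler design. I recommend single matings after at least seven days' rest, with seminal vesicle mass added as an index if it tracks those plug weights.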